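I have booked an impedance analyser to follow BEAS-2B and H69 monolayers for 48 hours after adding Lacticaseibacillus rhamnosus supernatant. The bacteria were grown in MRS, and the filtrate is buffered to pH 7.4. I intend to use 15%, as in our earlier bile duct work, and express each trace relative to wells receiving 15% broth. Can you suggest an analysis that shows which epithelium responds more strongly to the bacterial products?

A quick run at 15% could label the airway cells highly responsive when they are simply succumbing to MRS. Dividing one collapsed trace by another could equally hide a real effect. Broth alone can halve their MTT signal at about 3% within a day, while H69 takes about tenfold more. Both tolerate less by two days, and buffering does not remove the problem.

Those figures have a narrow basis, and impedance also reflects attachment and shape, so spend your first booking on finding the usable range.

1. Seed both lines on electrode plates at your intended density, in your intended medium. Include untreated wells and cell-free blanks.

2. Add 80 µL of uninoculated, pH-matched MRS to 1,920 µL of medium. Pass 1 mL into 1 mL repeatedly to obtain 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%. Dilute the supernatant likewise. Give both lines every dose, and take H69 further towards 40%.

3. Record for the full 48 hours. At each time of interest, calculate 100 × (treated − blank)/(untreated − blank).

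4. Set each line's limit at the highest broth concentration that keeps this near 90% through the exposure, and confirm it with a viability assay. This decision matters most, and BEAS-2B may need less than 1%.

5. Under that limit, divide the supernatant percentage by its broth partner. Show both traces against untreated cells as well. If they run together, you have demonstrated nothing beyond the broth's effect.

6. Compare the epithelia at a concentration within both limits. Alternatively, fit full dose curves and compare each line's ratio of broth IC50 to supernatant IC50, with confidence intervals, where IC50 is the dose that halves the signal.

You can keep 15% as a link to your earlier work, but base no claim about airway sensitivity on it.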